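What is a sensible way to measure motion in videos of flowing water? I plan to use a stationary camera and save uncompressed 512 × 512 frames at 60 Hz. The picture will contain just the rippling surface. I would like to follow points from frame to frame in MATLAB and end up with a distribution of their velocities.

Water that lacks distinct objects makes a Kanade-Lucas-Tomasi point tracker take large false jumps under its standard settings, a 31 × 31 window with three pyramid levels. Those jumps become spikes in your velocities. Screening them with the 0.25-pixel forward-backward limit used for solid objects throws out most of the tracks.

Create the tracker this way instead:

`tracker = vision.PointTracker('BlockSize',[129 129],'NumPyramidLevels',1,'MaxBidirectionalError',8);`

The wide window and single level, used together, give fewer jumps at the price of a slower run. The 8-pixel limit simply lets more tracks through and makes none of them more accurate. It works in practice, though it is not an established optimum.

Pick starting points with detectMinEigenFeatures on many frames, and follow each point 32 frames ahead and 32 frames back. Subtract successive positions, v(t) = x(t+1) − x(t), to get pixels per frame. These values can differ from the speed of the water itself, so present your distribution as image motion and state which tracks you kept.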